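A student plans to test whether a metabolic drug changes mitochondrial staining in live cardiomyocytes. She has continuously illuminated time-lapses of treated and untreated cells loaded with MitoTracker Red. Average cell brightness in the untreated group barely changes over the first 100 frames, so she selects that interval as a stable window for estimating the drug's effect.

**Does steady brightness establish a stable window?**
No. Light can drive dye from mitochondria into the endoplasmic reticulum, where its fluorescence hides mitochondrial loss.

**How should she choose the window?**
She should rethreshold mitochondria in every control frame, checking that masks exclude reticulum. She then plots their background-subtracted mean, relative to frame one, beside the whole-cell curve and keeps the interval where mitochondrial signal holds.

**What needs separate scoring?**
She should follow the ratio of outside to inside mitochondrial intensity for leakage, and mitochondrial width for swelling. Either change could mimic a drug effect.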